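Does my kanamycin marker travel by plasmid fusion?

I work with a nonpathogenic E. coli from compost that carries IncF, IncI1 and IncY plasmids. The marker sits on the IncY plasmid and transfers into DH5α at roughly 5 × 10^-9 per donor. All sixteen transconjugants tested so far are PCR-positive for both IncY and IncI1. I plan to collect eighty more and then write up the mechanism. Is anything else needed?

When transfer is this rare, the products you recover can depend on the recipient as well as the donor. Even DH5α and HB101, both recA⁻, can give different answers, so eighty more DH5α colonies could leave another route unseen.

Mate four independent donor cultures with each of three counterselectable strains, such as DH5α, HB101 and a marked E. coli B. Score the marker and every replicon. Detecting a class of proportion p with 95% probability takes ln(0.05)/ln(1−p) independent colonies, or 29 for 10%, within that recipient only. Not every lab finds a recipient effect, so test for it by keeping the counts apart. Don't read those proportions as natural rates.

Your PCR also cannot show that the replicons share a molecule. Use long reads or restriction patterns for that.

Finally, transform each product into a common plasmid-free host and re-mate into a shared recipient and the original one. A steep increase suggests that a rare rearrangement preceded efficient conjugation, while no transfer suggests helper dependence. Estimate the rearrangement frequency by dividing the first-round frequency by the conjugative plasmid's own transfer frequency.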